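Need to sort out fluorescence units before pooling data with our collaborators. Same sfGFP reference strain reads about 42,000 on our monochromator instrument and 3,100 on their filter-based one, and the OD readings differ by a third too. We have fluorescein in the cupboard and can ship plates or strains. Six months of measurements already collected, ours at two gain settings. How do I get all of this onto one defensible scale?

Calibrate each instrument to molecules of equivalent fluorescein (MEFL) per particle, using fluorescein for fluorescence and silica microspheres for OD. Your discrepancies are normal, since fluorescence units are arbitrary and OD depends on the optics. The old data should be recoverable wherever you can reproduce the settings.

Make one fluorescein stock, check its concentration by absorbance (about 76,900 per molar per cm at 490 nm in dilute NaOH), and ship aliquots protected from light. Run twofold dilutions from 10 µM in quadruplicate, using the same PBS at pH 7.4 because fluorescein is pH sensitive. Match your historical plates, volumes, wavelengths, temperature and read direction, and treat your two gains as separate instruments. Subtract blanks and fit only the linear range. For reference, 100 µl of 1 µM contains 6.02 × 10¹³ molecules.

For OD, dilute roughly 1 µm silica beads of known concentration, resuspending just before reading. A shared dilution series of fixed cells also works if you only need the labs to agree. Check whether either reader applies pathlength correction.

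Then subtract medium blanks from the old readings, convert both channels, divide, and subtract the per-particle autofluorescence of a nonfluorescent strain. Exclude saturated readings. Plot your reference strain against date first, because today's calibration only applies backwards if the instrument was stable. If you see drift or steps, normalize to the reference on each plate and flag runs without one.

Validate by having both labs read the same blank, dim, medium and bright cell suspensions, shipped cold. A constant ratio may remain because fluorescein and sfGFP have different spectra, and you can correct that with the reference strain. A ratio that changes with brightness suggests background or saturation problems. If the old settings are lost, report everything relative to the reference strain instead. Either way, keep lab and run as terms in the pooled analysis.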